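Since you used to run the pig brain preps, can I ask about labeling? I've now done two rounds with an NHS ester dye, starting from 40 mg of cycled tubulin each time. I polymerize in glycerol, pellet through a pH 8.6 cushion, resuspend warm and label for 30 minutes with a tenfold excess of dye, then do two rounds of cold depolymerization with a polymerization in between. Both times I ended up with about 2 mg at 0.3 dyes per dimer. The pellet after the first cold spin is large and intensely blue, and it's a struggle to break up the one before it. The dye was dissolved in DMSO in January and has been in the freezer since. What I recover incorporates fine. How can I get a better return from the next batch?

Most of your tubulin is probably in that blue pellet, as microtubules that never depolymerized or as aggregated protein. The stubborn pellet before it makes incomplete depolymerization my first bet. Losses are always substantial, but 10 to 25% recovery is a reasonable target against your 5%.

For the next batch, I would do the following:

1. Pellet the labeled microtubules through a warm pH 6.8 cushion, remove all of it, and rinse the pellet with warm BRB80. Leftover glycerol inhibits depolymerization.
2. Resuspend in ice-cold 50 mM potassium glutamate with 0.5 mM magnesium chloride, pH 7.0, which favors disassembly. Start with about 2 mL, adding more if it stays thick.
3. Let the pellet soften on ice, then use a small chilled Dounce, giving it gentle strokes every few minutes for at least 30 minutes. Avoid foam, and don't spin while lumps remain.
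4. If the cold pellet is still large, extract it again for 20 to 30 minutes and respin. A good amount of blue protein in that supernatant confirms incomplete depolymerization, and you can pool it with the first.
5. Repolymerize at about 5 mg/mL or more if possible, in BRB80 with 4 mM magnesium chloride, 1 mM GTP and 33% glycerol, for 30 minutes at 37 °C. Concentrate dilute extracts first.

If the second extraction releases little, the protein has probably denatured during labeling. Add the dye in two portions with immediate mixing, keep DMSO below about 10%, and minimize time at pH 8.6. Hydrophobic dyes also promote aggregation, so if yours is something like unsulfonated Cy5, switch to a sulfonated version or halve the excess.

The old dye may have partly hydrolyzed, which would explain modest labeling but not the lost protein. Use fresh dye in anhydrous DMSO if you need more, though 0.3 per dimer is enough for most imaging. I'd fix recovery first, saving a sample of every supernatant and pellet for a gel to locate any remaining losses.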